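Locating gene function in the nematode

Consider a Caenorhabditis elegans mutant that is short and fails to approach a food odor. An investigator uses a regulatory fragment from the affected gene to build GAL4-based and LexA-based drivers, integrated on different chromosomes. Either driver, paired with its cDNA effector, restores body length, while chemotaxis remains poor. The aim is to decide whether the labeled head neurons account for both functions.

A driver is an added piece of regulatory DNA, and it can have a phenotype even with nothing to drive. A fragment from the gene under study may disturb one trait and spare another. Rescue then succeeds for the spared trait and seems to fail for the disturbed one, inviting a needless search for other cells. A second activator at a second site offers no protection, because the fragment travels with it.

The first task is therefore to assay each driver without an effector in worms with normal gene function. Use the same integrated line and copy number as in the rescue, and compare with background-matched noncarriers. Measure length and chemotaxis separately. When both drivers impair chemotaxis, suspect their common fragment. Another enhancer in the same vector and site helps distinguish this from a vector effect.

Next, place the rescued mutants beside both wild type and the driver-only worms. Where the driver alone performs badly, weak rescue leaves the site of action unknown.

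The way forward is a driver from an unrelated locus, ideally one active in few neurons. Establish its overlap with the candidates using an endogenous reporter or intersectional label, and show that it is harmless alone. Repeat rescue and any knockdown with unchanged effectors, in strains entirely free of the suspect construct. Complete rescue, with knockdown reproducing the defect, supports action in the new driver's cells. Determine which of these express the gene before crediting the shared neurons.

Finally, revisit intersection and subtraction strains. Those containing an interfering fragment remain useful only for anatomy and unaffected traits. If the drivers alone prove normal, turn to coverage, timing, dose, isoform and background.

This interference is known from a single fly enhancer and behavior, and its frequency in worms is unknown. Competition for transcription factors is an untested explanation. The driver-only assay reveals the defect without requiring a mechanism.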